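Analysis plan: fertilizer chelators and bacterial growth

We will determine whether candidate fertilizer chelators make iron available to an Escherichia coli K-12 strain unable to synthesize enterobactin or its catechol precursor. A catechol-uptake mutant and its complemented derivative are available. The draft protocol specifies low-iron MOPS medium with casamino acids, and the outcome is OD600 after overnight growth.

Leave casamino acids out of the primary assay. This hydrolysate can contribute catechol-like iron carriers, so chelator-free wells may already support the parent through its catechol uptake system while the mutant cannot grow. A useful chelator could then be scored as inert. The effect is known from staphylococci, and whether E. coli recognizes the same material must be tested.

A preliminary plate without chelators will therefore cross the presence of casamino acids with the presence of 20 µM FeCl₃, using washed cells. We will infer a background carrier if the hydrolysate gives the parent an advantage that disappears with iron or complementation. A deficit that persists with iron will be investigated separately.

If MOPS medium yields too little even with iron, we will add the minimum effective amount of purified amino acids and revalidate. Plates will qualify when parent and mutant both grow weakly without ligand, both respond to excess iron, and only the parent responds to enterobactin.

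The endpoint is ΔOD = OD with chelator − OD without, each blank-corrected. Transporter dependence requires a reduced ΔOD in the mutant and recovery in the complemented strain.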